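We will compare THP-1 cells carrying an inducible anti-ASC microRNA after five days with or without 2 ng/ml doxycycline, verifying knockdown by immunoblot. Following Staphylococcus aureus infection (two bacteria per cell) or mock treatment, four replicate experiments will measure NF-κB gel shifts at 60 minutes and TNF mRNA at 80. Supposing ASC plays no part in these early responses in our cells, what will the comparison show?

Doxycycline switches were developed in uninfected cell cultures, and they rely on the inducer doing little besides turning on the construct. Here I have live, potentially susceptible bacteria and an inflammatory readout, so I need to check whether that still holds.

Could the drug weaken the stimulus? Inhibiting susceptible S. aureus takes roughly 100 to 500 ng/ml, so 2 ng/ml is some fifty times lower or more, even if it remains during infection. Responses at 60 to 80 minutes also depend largely on recognition of existing bacterial components, such as lipoproteins acting through TLR2, and need little bacterial growth.

Could it dampen the THP-1 cells directly? Doxycycline's anti-inflammatory and mitochondrial effects generally appear at hundreds of nanograms to tens of micrograms per millilitre. This dose is only about 4 nM, and I don't expect five days of exposure to close that gap. A control microRNA line given doxycycline would document this, but I have no reason to predict an effect.

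If ASC plays no part, I therefore expect the immunoblot to show reduced ASC in the induced cells while the early responses stay the same. Infection should increase NF-κB binding at 60 minutes and TNF mRNA at 80 minutes to similar levels with and without doxycycline, within experimental scatter, and both mock groups should remain near baseline.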